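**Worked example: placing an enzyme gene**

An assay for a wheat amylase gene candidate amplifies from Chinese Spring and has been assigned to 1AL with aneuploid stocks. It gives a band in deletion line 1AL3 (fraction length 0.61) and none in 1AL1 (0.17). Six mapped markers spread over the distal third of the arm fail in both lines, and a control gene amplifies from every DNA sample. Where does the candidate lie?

A band can mislead when a deletion line still carries sequence from beyond its visible breakpoint. This happens in 1AL6, which retains some markers that the longer arm of 1AL3 lacks. Here, however, the lines are 1AL1 and 1AL3, and both lack all six distal markers, so their losses nest as expected.

The ordinary reading therefore applies. Presence in 1AL3 puts the gene proximal to 0.61, and absence from 1AL1 puts it distal to 0.17. Assign it to bin 0.17–0.61, with no further deletion lines needed.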